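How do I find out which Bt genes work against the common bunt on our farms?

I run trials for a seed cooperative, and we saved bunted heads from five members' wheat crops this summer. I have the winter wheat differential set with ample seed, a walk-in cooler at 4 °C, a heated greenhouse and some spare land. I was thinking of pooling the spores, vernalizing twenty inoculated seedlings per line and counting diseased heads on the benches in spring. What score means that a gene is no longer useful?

The common shortcut is to do what you describe and reject everything above 10% bunted heads, but that threshold does not carry over from field to greenhouse. After weeks of constant cold and indoor growth, the same spores can appear to beat several genes that would protect your members' crops. The checks can look fine and the overall ranking can resemble the field's while individual verdicts flip. Let your spare land make the decision.

1. Apply about 0.75 g of local spores per 100 g of seed, treating a susceptible and a resistant check along with the differentials.
2. Plant outdoors once autumn soil has cooled to 5–10 °C. Allow roughly 140 plants per plot in at least two randomized blocks, and run the trial for two seasons.
3. At maturity, count a head as bunted if any spikelet is affected. Divide bunted heads by total heads and multiply by 100. Be wary of any pass when less than about half of the susceptible check's heads are bunted.
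4. Consider a gene overcome if its field score is repeatedly above 10%. Keep it if the score remains at 10% or lower.
5. Repeat doubtful or contradictory cases outside. Pooling can mask rare virulent races, but a higher greenhouse score cannot tell you whether virulence or growing conditions were responsible.
6. Hold on to genes that fail only on the benches. Record them as possibly sensitive to environment and use them alongside other effective genes. If a line cannot overwinter outdoors, its indoor failure stays an open question.

Your greenhouse is still good for approximate ranking and spotting very strong resistance. The evidence on which genes shift is thin, and cold is only the probable explanation. To check your own setup, grow the whole set in both places with one spore batch and compare pass or fail for each line. Avoid a universal correction, because some genes shift a lot and others hardly at all.

Your answers will apply to the spores you collected. Dwarf bunt, or common bunt from another district, needs a separate trial.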